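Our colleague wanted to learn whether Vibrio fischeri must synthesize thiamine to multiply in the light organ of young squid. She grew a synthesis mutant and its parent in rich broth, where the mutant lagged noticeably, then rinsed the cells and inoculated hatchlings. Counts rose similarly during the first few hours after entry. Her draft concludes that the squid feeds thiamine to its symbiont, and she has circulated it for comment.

The conclusion is premature because the bacteria may have arrived already provisioned. Rinsing leaves their internal thiamine cofactor intact, and it can be reused through several divisions. Lagging in broth says little about whether that stock meets demand in squid.

She should repeat the experiment with thiamine-limited cells. After confirming dependence in defined medium, she should find a concentration that lowers yield without harming viability, and raise both strains with that amount and with excess. Each inoculum then needs testing with and without supplemental thiamine, titrated afresh for the animal. She should score entry separately, express growth as log2(final count/count after entry), and add later samples.

Rescuable failure of the limited mutant alone would suggest that reserves concealed a requirement. Failure despite supplementation could reflect starvation injury, poor delivery or a role for an intermediate. Sustained normal growth would justify investigating host supply. Such masking has been inferred in a different species with a different cofactor and may not occur here. Meanwhile, her draft should say only that broth-grown cells showed no early defect.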